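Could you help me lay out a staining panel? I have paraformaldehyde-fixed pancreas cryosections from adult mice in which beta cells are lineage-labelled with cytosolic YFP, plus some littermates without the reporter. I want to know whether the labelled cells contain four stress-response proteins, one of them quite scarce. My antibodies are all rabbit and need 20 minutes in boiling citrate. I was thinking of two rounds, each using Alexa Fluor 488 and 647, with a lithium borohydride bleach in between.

The main change I would make is to take your targets off 488. You might expect the boil to clear that channel, as it can with GFP. Yet in fixed zebrafish retina, YFP and DsRed can come through both boiling and borohydride. If yours does, beta cells could look positive with no antibody bound, and a cytoplasmic stain would be indistinguishable from the reporter. Reports from other labs conflict, and larval fish may not predict adult pancreas, so start with a test.

1. Photograph an unstained YFP section at your planned exposure, then again after retrieval and after bleaching. Process a reporter-free littermate identically to see how much is tissue autofluorescence.
2. If anything remains above that level, give green to the lineage label in every round. Run four far-red rounds, or stain the littermates. If YFP is completely gone, you can have 488 back. In that case, recover the label with an anti-GFP that recognises YFP, and do it last because it may not come off.
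3. Begin with the scarce protein, using your anti-rabbit secondary in that round only. Use directly conjugated primaries afterwards, saving stubborn labels for the end.
4. Try each dye's removal on a spare slide. Use lithium borohydride at 1–2 mg/ml for 30 minutes under white light. Expect CoraLite dyes to bleach, while Alexa Fluor 488 and 647 may only dim. If you add Alexa Fluor 555, it needs 20–30 minutes in citrate at 60°C instead.
5. Take an image after every inactivation so that you can spot carryover, and line up the rounds by their DAPI nuclei.
6. Carry a YFP section through everything with the primaries left out. A littermate without YFP cannot do this job.

Call a protein present in beta cells when a validated antibody shows it in far-red or in the littermates, and the signal depends on the primary.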